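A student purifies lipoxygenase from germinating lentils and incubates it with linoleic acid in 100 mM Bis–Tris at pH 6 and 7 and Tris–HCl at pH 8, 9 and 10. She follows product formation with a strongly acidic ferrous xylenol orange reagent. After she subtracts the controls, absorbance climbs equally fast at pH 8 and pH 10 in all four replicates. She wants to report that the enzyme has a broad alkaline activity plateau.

**Question 1. Do equal absorbance changes establish equal activities?**

No. Absorbance reflects both the amount of product and the color produced per unit of product. The latter varies with sample buffer and pH, even when the reagent brings every well below pH 1. With 440 mM perchloric acid, the response in Tris–HCl can be about twice as large at pH 10 as at pH 8. Her enzyme might therefore be only half as active at pH 10. All four replicates would carry the same distortion.

**Question 2. How should she obtain comparable rates?**

She must calibrate five times, once for each combination of buffer and pH.

First, she makes standards and a blank in each reaction buffer, keeping its batch and concentration unchanged. Phosphate is no substitute, because it binds iron.

Next, she freshly prepares 0.29 mM xylenol orange, 2.0 mM ferrous sulfate and 440 mM perchloric acid in 9:1 methanol/water. She combines 150 µL with 30 µL of every standard, timed sample and no-enzyme control. After 15 minutes at room temperature, she records absorbance at 570 nm.

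Finally, she fits five separate lines, excluding the curvature expected above roughly 100 µM. She applies concentration = (sample absorbance − control absorbance) / slope in the same buffer at the same pH, and derives rates from those concentrations. A single line would suffice only if buffer, pH and product were identical throughout.

**Question 3. What should she verify before reporting?**

A known concentration of linoleic hydroperoxide should read correctly in all five conditions. This matters because the twofold estimate has a narrow basis and concerns cumene hydroperoxide. If cumene is her routine standard, her values may also run about 20% low, which she corrects by measuring both compounds together and multiplying by (cumene slope / product slope). Absorbance at 234 nm (ε = 25,000 M⁻¹ cm⁻¹) offers an independent check in ultraviolet-transparent buffers, though agreement outside pH 6 remains unconfirmed.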